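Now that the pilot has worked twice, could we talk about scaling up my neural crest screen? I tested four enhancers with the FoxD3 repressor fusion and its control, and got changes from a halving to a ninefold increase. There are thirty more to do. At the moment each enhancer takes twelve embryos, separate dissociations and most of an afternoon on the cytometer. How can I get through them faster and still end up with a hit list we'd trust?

I'd pool them as barcoded reporters, but first check that ninefold rise, which is surprising from a repressor. Your control could be lowering the baseline, or the fusion could be suppressing your normalizer, changing cell fate or lifting enhancers generally. Retest that enhancer with empty vector, your current control, the fusion and a DNA-binding mutant, comparing raw signals in both channels.

Then give all 34 enhancers five or more barcodes each, adding promoter-only and FoxD3-independent controls. Include a few enhancers from unrelated cell types that still give measurable signal, since promoter-only can be too quiet to reveal a general lift. Electroporate four independent batches per condition, starting with six to eight embryos each, sort the transfected crest, and sequence barcode RNA against DNA. Call hits at twofold with consistent barcodes and batches, counting a rise only if it also clearly exceeds the unrelated enhancers' fold change. Check your pilot four reproduce, and validate individually.

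If recloning isn't worthwhile, image bilateral electroporations, with control on one side and fusion on the other, and reserve cytometry for hits.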